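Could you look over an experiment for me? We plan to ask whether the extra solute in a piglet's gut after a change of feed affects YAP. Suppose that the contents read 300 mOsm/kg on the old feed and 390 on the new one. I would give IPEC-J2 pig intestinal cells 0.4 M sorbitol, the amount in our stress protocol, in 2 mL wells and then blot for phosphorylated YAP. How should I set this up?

The most important change is to build the experiment around 90 mM sorbitol. Your protocol imposes more than four times the rise you want to model, and it could move YAP the other way.

In HEK293T cells, 0.4 M increases inhibitory YAP phosphorylation. Yet 0.1 M, about the rise in the regenerating mouse colon, decreases it in HeLa cells within 20 minutes, through the kinase OXSR1. Stress intensity may account for this, although basal phosphorylation, which shifts with serum and density, could too. Labs also differ in what they find, so for pig cells the matched dose is a starting point that needs its own check.

1. Subtract the baseline osmolality from the raised one. The difference in mOsm/kg is approximately the sorbitol to add in mM, so 390 − 300 gives 90 mM.

2. Dissolve sorbitol to 1 M in culture medium, keeping the final serum level the same as in your wells. Mix 180 µL with 1,820 µL of medium for each matched well.

3. Prepare 0, 0.1, 0.2 and 0.4 M alongside it, using 0, 200, 400 and 800 µL of stock in a final 2 mL.

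4. Treat equally dense cultures for 20 minutes, and lyse them with phosphatase inhibitors.

5. Blot for the site corresponding to human phospho-S127 and for total YAP, using antibodies that recognize the pig protein. Compare each ratio with that of the untreated wells.

6. Measure CTGF or CYR61 transcripts in parallel wells before describing YAP as activated or inhibited. At high doses it can enter the nucleus even while its phosphorylation rises.

Base your cell model of the feed change on the 90 mM wells, and report the 0.2 and 0.4 M wells separately as stronger stresses.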